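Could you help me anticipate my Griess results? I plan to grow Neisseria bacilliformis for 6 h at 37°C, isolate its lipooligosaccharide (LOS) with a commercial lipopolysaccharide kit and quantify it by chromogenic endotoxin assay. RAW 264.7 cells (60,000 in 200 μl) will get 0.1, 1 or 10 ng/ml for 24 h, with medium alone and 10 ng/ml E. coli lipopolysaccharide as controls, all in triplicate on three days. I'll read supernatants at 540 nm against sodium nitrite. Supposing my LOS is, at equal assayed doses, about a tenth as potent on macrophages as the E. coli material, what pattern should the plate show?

Start by converting your doses into E. coli equivalents: 0.1, 1 and 10 ng/ml LOS should act like about 0.01, 0.1 and 1 ng/ml of the control. Unprimed RAW 264.7 cells typically begin making measurable nitrite at roughly 0.1 to 1 ng/ml, depending on the stock, and Griess detection needs around 1 to 2 µM. Your series therefore sits at the foot of the curve, where flat lower doses are to be expected.

Kit extracts can carry protein, lipoprotein and DNA, which might add stimulation of their own. However, even contamination equal in mass to your LOS would supply only about 10 ng/ml. That is far below the usual microgram-per-millilitre range for bacterial DNA, and only a fraction of the protein would be active lipoprotein. A small TLR2 contribution is possible, but it is already included in the potency you are supposing and would not change the predicted pattern.

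Expect medium alone and 0.1 ng/ml LOS to be indistinguishable, 1 ng/ml to be at or just above background, and 10 ng/ml to give a modest rise, with the E. coli wells the deepest pink. As rough figures, that might mean under 2 to 3 µM nitrite for medium and the lower doses, 3 to 15 µM at the top dose, and 15 to 40 µM for the control. The top LOS dose need not give a tenth of the control's nitrite, because tenfold lower potency shifts a sigmoid curve along the dose axis.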